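A strict rule modelled on typical examples makes its mistakes in one place, among the real cases that are faint or oddly placed.

The junction protein claudin-23 can run on a blot at several times its predicted size when taken from colon cells, probably because it stays in assemblies that resist detergent. Trim the membrane to the expected position, and the protein seems absent.

In metabolite mass spectrometry, a default intensity filter can, on some instruments, keep a compound's main ion while dropping its weaker companions. Detection looks healthy, but the software has lost the ions it needs to work out the compound's mass.

Both rules leave tidy results that give little hint of what went missing.

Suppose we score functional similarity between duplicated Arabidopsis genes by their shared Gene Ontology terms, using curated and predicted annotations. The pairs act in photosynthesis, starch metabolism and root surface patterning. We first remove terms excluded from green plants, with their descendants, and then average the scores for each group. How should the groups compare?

Here the pruning is the trimmed membrane, and a plant term beneath an animal heading is the misplaced band. Epidermal cell fate specification is curated for root genes, although its ancestor, epidermis development, has been marked as non-plant. Pairs sharing it lose that link, so root duplicates may look more divergent than they are.

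Unlike an intensity filter, the pruning cannot simply be switched off, or animal predictions will count too. Instead, start from terms experimentally supported anywhere in green plants, and add plant-only terms and ancestors. Judge each clash with a constraint on its underlying annotations. Move predictions outside this set to their most specific allowed ancestors, and only then score the pairs.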